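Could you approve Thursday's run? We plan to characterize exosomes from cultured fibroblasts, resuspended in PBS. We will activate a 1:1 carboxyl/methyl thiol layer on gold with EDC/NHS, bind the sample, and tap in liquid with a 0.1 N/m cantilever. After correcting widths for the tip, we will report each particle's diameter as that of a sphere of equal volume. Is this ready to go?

Your last step relies on the particles reaching the measurement whole and in their original proportions. Soft things fixed to a solid need not do either. Geometry can allow for a change of shape, but it knows nothing about material that was rinsed away.

On your thiol layer, expect sparse, low exosomes, probably drawn flat by hydrophobic contact and direct amide links. Their equal-volume diameters come out at roughly half those on coated mica, possibly because of rupture or selective capture. You would credit the fibroblasts with unusually small vesicles.

Change the surface before Thursday, because your correction cannot compensate for it. Poly-L-lysine with glutaraldehyde retains more exosomes and preserves more height, although the supporting evidence is narrow. Cover fresh mica with 100–200 µL of 0.01% poly-L-lysine, then the same volume of 0.2% glutaraldehyde, then about 15 µL of exosomes. Allow 30 minutes for each and rinse thoroughly with PBS after each. Keep it wet, image within a day, and check your sizes against electron microscopy of that stock.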